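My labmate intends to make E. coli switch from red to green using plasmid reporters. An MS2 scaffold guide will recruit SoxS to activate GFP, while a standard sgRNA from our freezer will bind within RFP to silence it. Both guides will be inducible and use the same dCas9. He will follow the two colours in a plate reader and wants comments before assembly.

Inducing that plain sgRNA strongly lowers activation, even though it doesn't target GFP. He should give both guides the same MS2 scaffold. This restores activation, and binding inside RFP still represses despite recruiting SoxS.

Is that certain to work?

No. It works in small E. coli circuits, but results differ between labs, and repression may be weaker. He should compare GFP activation with the repressing guide induced and uninduced, with and without its binding site. He should build the matched version and keep it if green holds up and red falls enough.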